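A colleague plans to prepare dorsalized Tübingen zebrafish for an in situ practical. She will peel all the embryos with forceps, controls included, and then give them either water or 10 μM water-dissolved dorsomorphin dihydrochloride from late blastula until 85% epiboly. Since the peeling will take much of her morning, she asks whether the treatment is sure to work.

Yes, she can expect it to work, and the dorsalization will be moderate. Activity in dechorionated Tübingen embryos under these conditions is the well-supported part. The sharp drop in effect with chorions on is less certain, but her plan doesn't depend on it. To confirm this particular batch, she should stain a few embryos before the class, looking for strong aldh1a2 spreading ventrally and for the ventral cyp26a1 patch to vanish. She should go ahead, keeping both the peeling step and the 10 μM dose.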